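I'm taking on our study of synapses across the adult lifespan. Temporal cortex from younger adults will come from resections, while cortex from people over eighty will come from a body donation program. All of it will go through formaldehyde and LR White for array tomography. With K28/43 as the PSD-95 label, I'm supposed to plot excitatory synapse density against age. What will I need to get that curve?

Age and tissue history travel together here, since all my oldest samples will be collected after death. K28/43 labels surgical cortex well and gives essentially no synaptic signal in autopsy cortex, even when processing matches. I would draw a spectacular decline with age out of an antibody failure. Its cause is unknown, so I have no basis for a correction factor.

My first ribbons will therefore be a pilot, cut serially at 70 nm from a donated brain and a resection known to stain well. I'll process them together with three antibodies: K28/43, an independent one to PSD-95, and one to synapsin. A believable punctum has synapsin beside it and ordinarily shows up on two or more sections. I'll reject nuclear labeling and take particular care over lipofuscin, which is plentiful at these ages.

If the PSD-95 stains match at synapses in both samples, I can keep the clone, though I don't expect that. If neither labels the donated cortex, preservation and processing need examining before I say anything about loss. If just K28/43 fails, I move to other clones from the same immunization, including any in archives.

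K28/37, K28/74 and K28/77 all label autopsy and surgical cortex. None has been shown to be superior, so I'll try all three on our actual donor blocks. Datasheet blots and conventional tissue staining are poor predictors, and even a prescreen on resin-embedded transfected cells can't be trusted to predict autopsy performance.

One limit will remain. A working sibling isn't known to recover the same densities after autopsy as after surgery, so I can't automatically credit a step between the sources to aging. I'll mark the source of every point on the plot and stain the whole age series with a single clone that passes the pilot.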